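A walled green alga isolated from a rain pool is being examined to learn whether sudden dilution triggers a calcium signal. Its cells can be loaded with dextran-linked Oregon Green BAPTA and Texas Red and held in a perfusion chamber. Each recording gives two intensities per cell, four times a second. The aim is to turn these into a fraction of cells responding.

Green intensity is proportional to dye amount times a calcium-dependent brightness, whereas red follows dye amount alone. Therefore R = green/red cancels loading and volume changes. Unequal bleaching leaves drift, so smooth R (Savitzky-Golay, window 5, order 2), fit a baseline R₀ by asymmetric least squares, and take R/R₀.

A spike of fractional height a peaks at 1 + a. In Chlamydomonas these dyes give a ≈ 0.06, so a cutoff of 1.10 loses most events. Halving a gives the rule R/R₀ > 1.03, required for two consecutive frames to reject noise.

The observed fraction is roughly the probability of spiking times the probability of detection, and the first factor matters most. Removing the wall might seem to raise it by allowing more stretch. Yet wall-deficient Chlamydomonas can be silent on dilution, though sensitive to salt, while half or more of walled cells spike. Mild dilution is also ineffective. Hence keep the wall and switch rapidly to water containing 50 µM CaCl₂.

The wall's role is unproven and may differ in this isolate. Run walled Chlamydomonas alongside it, and check the cutoff on unstimulated traces.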